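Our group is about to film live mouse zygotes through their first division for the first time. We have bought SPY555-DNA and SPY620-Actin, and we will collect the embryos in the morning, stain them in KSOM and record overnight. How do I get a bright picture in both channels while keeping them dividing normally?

Most people would stain the embryos intact, then raise dye concentration or laser power, either of which can perturb division. Instead, take off the zona pellucida before staining. This reportedly makes labeling much stronger, despite the dyes' small size. Watch the zygotes in acid Tyrode's, lift them out the moment the zona disappears, rinse gently through several KSOM drops, and add the dyes. Set exposure on zona-free zygotes, because settings from intact ones may saturate. The evidence is one laboratory's observation, so compare intact and stripped siblings at matching, unsaturated settings.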